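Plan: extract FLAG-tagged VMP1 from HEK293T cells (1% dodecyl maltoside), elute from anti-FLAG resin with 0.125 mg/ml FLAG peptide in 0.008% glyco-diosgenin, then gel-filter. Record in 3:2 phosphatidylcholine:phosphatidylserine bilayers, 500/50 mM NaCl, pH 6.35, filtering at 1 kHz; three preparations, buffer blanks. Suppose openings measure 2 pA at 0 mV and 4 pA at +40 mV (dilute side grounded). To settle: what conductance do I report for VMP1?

The slope gives (4 − 2) pA / 40 mV = 50 pS. Dividing 4 pA by 40 mV would ignore the salt gradient's driving force. Linear extrapolation puts reversal near −40 mV, indicating a cation preference.

Could FLAG peptide or the tag produce these openings instead? Either would have to insert into the bilayer, but FLAG is short, very hydrophilic and negatively charged, making it a poor pore former, especially in anionic lipid. Gel filtration also removes nearly all of the roughly 1 kDa free peptide.

With quiet blanks and consistent openings across preparations, report a slope conductance of 50 pS between 0 and +40 mV in 500/50 mM NaCl, pH 6.35.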